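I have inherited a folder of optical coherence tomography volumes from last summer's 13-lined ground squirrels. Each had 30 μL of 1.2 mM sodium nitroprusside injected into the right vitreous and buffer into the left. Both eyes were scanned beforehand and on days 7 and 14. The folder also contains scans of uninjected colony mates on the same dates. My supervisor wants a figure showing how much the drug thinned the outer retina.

Ordinarily I would plot right against left, but that could hide much of the effect, because nitroprusside at this concentration can injure the buffer-injected eye as well. Subtracting the left eye's change over time would have the same weakness.

I will anchor each eye to its own first scan instead: loss = 1 − day 14 thickness/preinjection thickness, averaged over several aligned locations. Day 7 may still be distorted, so it stays out of the thinning estimate.

The figure needs three groups: drug-injected eyes, their partner eyes, and colony mates, with each colony mate's eyes averaged into one point. After checking that ages match, I will subtract the colony mates' mean loss from each of the other two means. Someone unaware of treatment should also grade the outer bands, so I can state how many eyes on each side have lesions.

My legend must admit that uninjected animals do not control for the needle or buffer. Next time I will randomize some squirrels to buffer in both eyes. Little is known about how much partner eyes typically suffer, so I will let these scans answer that for this cohort.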